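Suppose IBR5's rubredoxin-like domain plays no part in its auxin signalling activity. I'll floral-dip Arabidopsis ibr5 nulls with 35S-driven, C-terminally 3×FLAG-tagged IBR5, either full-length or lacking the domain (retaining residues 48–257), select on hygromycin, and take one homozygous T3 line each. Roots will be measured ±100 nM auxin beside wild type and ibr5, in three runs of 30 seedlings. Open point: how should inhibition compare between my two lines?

Let's start with the controls. Auxin shortens wild-type roots, and ibr5 is partly resistant, so rescue means inhibition returning towards wild type. Residues 48–257 keep the phosphatase domain and C-terminus, so, given a start codon and a dispensable N-terminal domain, we should have a working protein. Both versions carry the same tag, making that an unlikely source of a difference.

Our main risk is having one line per construct. Insertion site and silencing affect expression, and three runs only remeasure the same two insertions. How big would that difference need to be? One line would have to fall below the amount needed for rescue. With 35S we will usually be above that, where even severalfold differences should matter little. A silenced line is possible but is the less likely outcome, and an anti-FLAG blot of roots would identify it.

So we expect both lines to regain auxin sensitivity to a similar degree, with inhibition near wild type and clearly greater than in ibr5, scoring each against its own untreated roots. We shouldn't read a small gap as a domain effect, and a large one would send us to protein levels and further independent lines.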